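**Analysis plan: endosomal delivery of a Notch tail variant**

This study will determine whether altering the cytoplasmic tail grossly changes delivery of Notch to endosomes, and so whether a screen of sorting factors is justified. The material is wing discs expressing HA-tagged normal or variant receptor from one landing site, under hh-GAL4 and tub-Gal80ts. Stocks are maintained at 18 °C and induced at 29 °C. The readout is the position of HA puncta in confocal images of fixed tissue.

The baseline will be a two-hour induction, which can already yield detectable Notch in scattered single cells. Overnight induction would obscure the order of arrival. We will locate these cells in full-height, high-magnification stacks and score them individually, because compartment averages could appear blank. Baseline perinuclear puncta are expected to be endoplasmic reticulum and will be checked with Calnexin before any are counted as endosomes. Siblings chased at 18 °C for one, two and four hours will be scored for progression to Rab5 or Rab7 compartments. Only gross differences will justify the screen.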